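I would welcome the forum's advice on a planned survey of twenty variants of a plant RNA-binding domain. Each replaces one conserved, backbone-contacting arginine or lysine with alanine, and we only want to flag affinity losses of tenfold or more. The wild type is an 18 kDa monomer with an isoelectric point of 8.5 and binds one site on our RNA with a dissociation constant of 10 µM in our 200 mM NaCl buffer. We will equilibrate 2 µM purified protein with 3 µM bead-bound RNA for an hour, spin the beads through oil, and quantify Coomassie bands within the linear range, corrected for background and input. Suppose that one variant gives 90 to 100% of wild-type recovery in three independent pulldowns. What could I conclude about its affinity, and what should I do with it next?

The main way a pulldown hides an affinity loss is saturation, where both strong and weak binders are almost completely captured. Here both partners are below the dissociation constant, so recovery should be sensitive to affinity.

With 2 µM protein, 3 µM RNA and a 10 µM constant, the three sum to 15, and the binding quadratic gives a complex concentration of (15 − √(225 − 24))/2 = 0.41 µM. A tenfold weaker variant gives (105 − √(11025 − 24))/2 = 0.057 µM. Its relative recovery would be 0.057/0.41, or about 14%, far from the 90 to 100% observed. If some immobilized RNA were inaccessible, both signals would fall while the contrast remained.

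Could the variant be recovered well for another reason? Spinning through oil avoids washes, so differences in dissociation rate should have little opportunity to distort the result. Background correction accounts for bead sticking and trapped liquid, while input correction accounts for loading and any change in Coomassie staining from losing a basic residue. Measurement within the linear range excludes saturated bands.

Nonspecific electrostatic binding is also a poor explanation. The protein is only mildly basic, binds a single site in this 200 mM salt buffer, and should become less attracted to RNA on losing a positive charge. Aggregation would have to escape background correction and happen to reproduce wild-type recovery three times. Finally, conservation and backbone contact do not guarantee that a side chain contributes much binding energy, so the result is physically unsurprising.

It can be concluded with high confidence that this variant has not lost tenfold affinity under these conditions, and it probably binds within about twofold of wild type. It should be scored as not flagged, and the survey should continue with the remaining variants.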